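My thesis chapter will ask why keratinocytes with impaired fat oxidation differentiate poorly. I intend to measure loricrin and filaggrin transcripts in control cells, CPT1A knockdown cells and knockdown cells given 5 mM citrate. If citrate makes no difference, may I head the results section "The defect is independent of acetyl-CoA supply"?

Not yet. Citrate at that dose itself suppresses mouse airway differentiation markers, even with pH corrected. Be it feedback or stress, similar suppression could obscure your rescue. Laboratories report differing effects, so before assaying metabolites, test citrate alone against pH- and sodium-matched vehicle in three independent cultures. If markers drop, retry lower, then verify that a harmless dose replenishes acetyl-CoA.

Separately, see whether blocking cytosolic acetyl-CoA production, which can impair airway ciliation, reproduces your defect. A negative requires confirming depletion and trying SLC25A1 knockdown or BMS-303141. Meanwhile, write up any failed rescue as inconclusive.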